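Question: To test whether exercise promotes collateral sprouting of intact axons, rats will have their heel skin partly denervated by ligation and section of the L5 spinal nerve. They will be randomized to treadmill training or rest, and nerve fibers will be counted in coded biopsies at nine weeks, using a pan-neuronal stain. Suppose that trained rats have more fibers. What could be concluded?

Model answer: Observer bias is an unlikely explanation, since the biopsies are coded.

However, the fibers' origin is being inferred from which supply was cut months earlier. Vacated tissue can be refilled by its original axons as well as by their neighbors, and a general stain shows both. Training would thus have increased innervation, but calling all of it collateral sprouting could credit intact axons with L5 regeneration.

In rats, L5 can regrow around a secure ligature, often as an unnoticed translucent thread. It conducts from the sciatic nerve by two weeks and reaches the heel by about four, well before biopsy.

To test this route, inject DiI into the heel just after transection in additional trained and resting rats, and examine their L5 ganglia at nine weeks. Also record from L5 dorsal root filaments while probing the heel. Unless these checks exclude L5 reinnervation, conclude only that exercise increases fiber counts, from spared axons, regenerated axons or both.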